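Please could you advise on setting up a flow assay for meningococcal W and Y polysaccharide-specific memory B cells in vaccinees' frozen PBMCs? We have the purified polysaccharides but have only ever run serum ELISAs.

I would biotinylate each polysaccharide, load it onto streptavidin in two colours, and count double-positive memory B cells. Most of the work is in validating the probes.

1. Biotinylate lightly, using CDAP activation and an amine or hydrazide biotin linker, then desalt thoroughly. Keep alkaline exposure brief to preserve O-acetylation, and avoid periodate, which can alter these epitopes.

2. Check antigenicity by inhibition in your existing ELISA. Modified and native polysaccharide should compete similarly.

3. Assemble each probe separately, for example W with PE and BV421, and Y with APC and BV711. Test several loading ratios, quench with free biotin before pooling, and titrate on beads coated with serogroup-specific antibody, then on cells. Around 0.1 to 1 µg/mL polysaccharide is a reasonable starting range.

4. Thaw 5 to 10 million PBMCs per sample into warm medium with DNase. Apply viability dye and Fc block. Spin the probes at about 15,000 g for 10 minutes to remove aggregates, then stain for 30 to 60 minutes on ice.

5. Add CD19, CD20, CD27, CD38, IgD, IgM and IgG, with CD3, CD14 and CD16 in a dump channel. Use brilliant stain buffer, and keep IgM memory cells in the analysis.

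6. Acquire the whole tube, aiming for at least 200,000 B cells. Expect frequencies of roughly hundredths of a percent, and report event counts too.

7. Confirm specificity by preblocking with a 100-fold excess of unlabelled polysaccharide. Include an empty streptavidin control and a reference donor in every run. W and Y are closely related, so report dual binders separately and test blocking with each.

Start with a strong responder about a month after conjugate vaccination, since plain polysaccharide vaccines induce little memory. Do not use the vaccine conjugate as a probe, as it will detect carrier-specific cells.

If you only need frequencies, or labelling proves troublesome, use memory B cell ELISpot after five to six days of polyclonal stimulation, adapting your ELISA coating with methylated human serum albumin.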